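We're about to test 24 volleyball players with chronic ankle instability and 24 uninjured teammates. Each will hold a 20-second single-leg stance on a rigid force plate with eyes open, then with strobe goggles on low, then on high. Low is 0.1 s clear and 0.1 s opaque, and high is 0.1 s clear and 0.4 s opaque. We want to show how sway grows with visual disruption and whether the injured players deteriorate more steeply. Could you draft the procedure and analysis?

Drop the assumption that your second setting is a stronger dose than your first. It removes more vision, but it also slows the flicker, and it may be no harder.

1. Describe both properties. Occluded fraction is opaque/(clear + opaque), and frequency is 1/(clear + opaque). You have 50% at 5 Hz and 80% at 2 Hz. Enter these as categories named fast and slow.

2. Revise your predictions. Expect uninjured players' sway velocity to rise by roughly half at both settings. Injured players may show an equal or smaller rise at slow than at fast, so the groups may separate best at fast. A single slope would obscure this. The plateau is reasonably supported, but the reversal is tentative and its cause is unknown.

3. Pilot several settings between eyes-open and eyes-closed trials if you need distinct grades of difficulty. To learn which property matters, vary frequency and occlusion independently, or dim the lenses without flicker. Progressively softer foam can also grade the task, but you must run every setting on every surface to isolate the visual effect.

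4. Give half of each group the fast setting first and half the slow. In your current sequence, practice could make slow look easier.

5. Choose total or mediolateral center-of-pressure velocity as the primary outcome now. Compute 100 × (condition − eyes open) / eyes open for each player, and fit group, setting, their interaction and order, with a random intercept for player. Test the interaction two-sided before averaging over settings.

6. Examine raw velocities, order effects and failed attempts within each group. Retries give less stable players additional practice and fatigue. Restore the labels low and high only if measured difficulty justifies them.

These expectations apply to firm-surface single-leg stance in young adults. Don't extend them to jump landings or milder occlusion without checking.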